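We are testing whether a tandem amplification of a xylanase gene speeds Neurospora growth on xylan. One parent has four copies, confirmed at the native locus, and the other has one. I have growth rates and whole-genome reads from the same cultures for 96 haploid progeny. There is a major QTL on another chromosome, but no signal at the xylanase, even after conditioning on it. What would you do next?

Measure copy number in all 96 progeny and test it directly within each genotype at your major QTL. Repeats can be lost while nearby markers stay the same, so progeny scored as amplified may carry only one or two copies, weakening the scan.

Estimate each count as mean deduplicated repeat coverage divided by single-copy flanking coverage. Fit growth = a + b × copies + c × genotype + d × copies × genotype, and report each background's slope and confidence interval. Keep the xylanase as a candidate while either interval allows a meaningful effect.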